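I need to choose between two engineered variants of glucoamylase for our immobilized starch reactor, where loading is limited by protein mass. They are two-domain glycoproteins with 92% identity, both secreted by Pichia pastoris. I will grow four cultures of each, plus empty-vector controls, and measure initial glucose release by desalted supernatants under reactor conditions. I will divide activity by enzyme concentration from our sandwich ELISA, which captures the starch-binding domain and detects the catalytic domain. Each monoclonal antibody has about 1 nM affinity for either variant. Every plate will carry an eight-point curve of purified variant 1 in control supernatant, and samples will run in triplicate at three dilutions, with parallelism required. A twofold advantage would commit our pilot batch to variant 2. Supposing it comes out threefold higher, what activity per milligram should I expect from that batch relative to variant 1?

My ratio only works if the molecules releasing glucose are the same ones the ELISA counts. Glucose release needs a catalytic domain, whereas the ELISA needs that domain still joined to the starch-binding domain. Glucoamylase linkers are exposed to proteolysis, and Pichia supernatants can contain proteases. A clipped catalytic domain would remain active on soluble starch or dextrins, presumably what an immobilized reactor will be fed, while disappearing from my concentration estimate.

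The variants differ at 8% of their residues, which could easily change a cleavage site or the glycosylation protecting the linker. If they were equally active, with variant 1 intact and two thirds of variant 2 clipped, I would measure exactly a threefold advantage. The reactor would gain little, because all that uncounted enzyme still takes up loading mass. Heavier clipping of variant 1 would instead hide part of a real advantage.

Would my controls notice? Probably not, since the surviving intact enzyme would dilute just like the standard. That raises a wider question: does even intact variant 2 give the same signal per milligram as variant 1? The affinities describe each antibody binding alone, whereas my detector must bind protein that is already captured. Differences in shape or glycosylation could change how much of its epitope is then accessible. If variant 2 gave a third of the signal at every dilution, the curves would be parallel, the replicates tight, and two equally active enzymes would appear to differ threefold. I never test a known mass of variant 2, so I couldn't tell.

I therefore can't forecast threefold, and the batch might have no advantage. Before committing, I will purify a little of each variant from Pichia, confirm on a gel that it is intact, and measure its concentration by A280 using its own extinction coefficient. Activity divided by that mass avoids both problems. That ratio will be my forecast going into immobilization, and variant 2 must still reach twofold.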